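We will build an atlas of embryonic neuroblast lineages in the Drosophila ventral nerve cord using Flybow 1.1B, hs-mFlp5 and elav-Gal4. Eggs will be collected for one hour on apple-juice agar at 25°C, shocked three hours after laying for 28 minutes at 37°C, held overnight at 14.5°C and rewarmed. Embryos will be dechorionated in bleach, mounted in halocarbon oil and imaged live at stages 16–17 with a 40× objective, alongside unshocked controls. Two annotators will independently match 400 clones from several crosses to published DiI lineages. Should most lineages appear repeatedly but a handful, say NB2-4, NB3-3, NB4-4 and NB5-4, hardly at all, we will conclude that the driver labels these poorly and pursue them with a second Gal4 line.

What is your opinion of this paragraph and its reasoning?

Your final inference depends on every lineage having a similar chance of becoming a recognisable clone, so I looked for other ways a lineage could go missing. Heat shock and the cold hold could disturb development, but gross damage should be apparent in the embryos. Imaging depth could hide dorsal cells, although that seems unlikely to erase whole lineages in so thin a tissue. Chance is also a weak explanation: 400 clones across about 30 lineages gives roughly 13 each, if sampling is even.

Even sampling is the doubtful part. NB2-4, NB3-3, NB4-4 and NB5-4 all delaminate in the late waves, while your single shock falls at roughly three to four hours of age, around or before the first wave. Early and late neuroblasts therefore meet the recombinase in different states and with different divisions ahead of them. Late precursors can divide in the neuroectoderm first, and lingering recombinase can switch colours again, altering how often a clean, matchable clone results. Late lineages also have less time to accumulate fluorophore and extend the axons needed for identification. I can't confidently predict the size of these effects, but shared birth timing would be a strong alternative to a driver defect.

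Your controls would not separate these explanations as you plan to use them. Unshocked embryos reveal background recombination, and both annotators see only the clones that were generated. Moreover, elav-Gal4 is broadly active in neurons, so selective failure is not the obvious first explanation. A second driver used with the same shock could simply reproduce the gap.

I would keep the atlas but treat rare lineages as under-recovered, with the cause unresolved. Before changing drivers, add a cohort shocked roughly two hours later, and check the default EGFP in unshocked embryos against lineage markers, such as Even-skipped for the lateral NB3-3 neurons. Bright EGFP there would argue directly against poor driver activity. I am fairly confident that the conclusion as written risks blaming the wrong component.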